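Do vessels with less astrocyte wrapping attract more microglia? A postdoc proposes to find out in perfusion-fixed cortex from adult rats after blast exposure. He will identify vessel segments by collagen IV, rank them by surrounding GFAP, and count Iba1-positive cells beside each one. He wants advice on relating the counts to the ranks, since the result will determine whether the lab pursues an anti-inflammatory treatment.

The list of segments needs attention before the statistics do. In this tissue, injured or healthy, vessels heavily invested with GFAP very often have weak or absent collagen IV staining, which persists after pepsin retrieval. Those segments and their neighboring microglia would never reach his spreadsheet. How that would shift the relationship is an open question, because unstained segments with little GFAP are easily overlooked too.

He should stain spare sections from every group for GFAP, collagen IV and an endothelial marker that withstands retrieval without breaks. In z-stacks, he can then compare how often collagen IV fails in GFAP-rich and GFAP-poor segments of similar size and depth.

Given gaps, the first remedy to try is defining segments with an independent label, verified in his rats for continuity and unharmed GFAP staining. Convenient substitutes can disappoint: in mice, tomato lectin leaves vessels unmarked, while fluorescent gelatin makes staining patchy and lowers GFAP-positive area.

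I recommend ranking segments and counting microglia only on a verified vessel map, and basing the treatment decision on that analysis.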